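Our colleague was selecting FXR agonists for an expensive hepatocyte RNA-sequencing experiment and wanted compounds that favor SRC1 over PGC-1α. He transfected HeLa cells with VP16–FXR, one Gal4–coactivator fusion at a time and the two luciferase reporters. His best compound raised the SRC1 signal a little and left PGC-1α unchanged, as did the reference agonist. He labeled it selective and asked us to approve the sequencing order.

Hold the order, because the apparent selectivity could reflect missing RXR. Gal4 tethering does not necessarily free FXR from needing this partner, and without it even powerful agonists can leave PGC-1α flat.

He should rerun both coactivators with zero and graded amounts of tag-free RXRα plasmid, around 5 ng per well in 96-well plates, keeping DNA totals matched. Each mix needs vehicle, strong agonist and weak agonist wells. His constructs may differ from the few examined, so this check matters. He should judge selectivity only at a fixed dose where the reference reproducibly recruits both coactivators.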